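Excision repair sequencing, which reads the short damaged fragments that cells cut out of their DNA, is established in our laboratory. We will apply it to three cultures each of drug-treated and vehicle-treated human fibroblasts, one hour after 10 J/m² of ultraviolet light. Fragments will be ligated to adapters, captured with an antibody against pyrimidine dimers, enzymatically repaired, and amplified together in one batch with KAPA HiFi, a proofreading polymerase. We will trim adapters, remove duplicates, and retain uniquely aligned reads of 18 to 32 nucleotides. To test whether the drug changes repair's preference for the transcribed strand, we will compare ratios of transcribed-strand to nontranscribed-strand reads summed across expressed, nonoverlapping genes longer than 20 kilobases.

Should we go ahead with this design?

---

At 10 J/m², assuming the usual short-wave ultraviolet, we expect on the order of one pyrimidine dimer per ten kilobases of each strand. Genes longer than 20 kilobases will therefore usually carry damage on the template, and a polymerase moving at about two kilobases per minute will meet it within minutes. Global removal of cyclobutane dimers takes many hours, so at one hour we should see a clear transcribed-strand preference, with plenty of damage left. Repair may concentrate toward gene beginnings, but summing across genes still captures it.

A proofreading polymerase stalls at dimers, which would matter if we were amplifying damaged templates. Here the enzymatic repair comes first, so KAPA HiFi sees ordinary DNA. Even if reversal were only 80% complete, we would lose about a fifth of the fragments from both strands, leaving their ratio intact. Similarly, unequal thymine content or antibody preference might tilt the ratio by some tens of percent, but the same factor applies to the same genes in both groups and divides out.

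Removing duplicates could compress the ratio if independent fragments often had identical ends. A few thousand long genes give us hundreds of millions of bases, however, with tens of millions of possible dimer sites and several fragment boundaries for each. A few million reads in those genes would occupy only a small share of the possibilities. The length window also comfortably covers human excision products, which peak around 26 or 27 nucleotides, and unique alignment treats both strands alike.

Finally, the drug could change total fragment recovery, but a ratio within each library cancels overall yield. With even 100,000 reads per strand, counting error is below half a percent. Variation between cultures will set our precision, and if that is around 10%, three per group should reveal a shift of roughly a third.

We should go ahead as designed. It is very likely to give a fair test of whether the drug changes strand preference.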